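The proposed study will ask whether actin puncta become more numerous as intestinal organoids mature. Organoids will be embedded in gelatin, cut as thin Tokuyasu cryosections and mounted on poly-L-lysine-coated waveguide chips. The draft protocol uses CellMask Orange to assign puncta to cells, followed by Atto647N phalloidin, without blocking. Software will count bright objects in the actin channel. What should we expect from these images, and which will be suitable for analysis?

We will allow for false puncta. In tissue cryosections on such chips, this stain pair can produce dense bright surface spots that phalloidin alone does not, and changing to Atto565 is no remedy. The evidence is qualitative and comes from tissue, so we will treat it as a risk for organoids and check before counting.

Neighboring sections in separate wells will receive phalloidin only, CellMask only or both. Every channel will be acquired with identical settings at low and high magnification, on the organoids and on bare chip. Spots in a single-stain well will point to that reagent's aggregation, sticking or bleed-through.

If no spots appear, co-stained images will be analyzed. Spots that need both stains and lie outside the sections will be masked. If they overlap the sections, exclusion could discard true puncta, so we will first try adjacent sections on separate chips and forgo fine colocalization. Co-stained images will remain acceptable for locating brush borders.

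If the check cannot be completed, we will omit CellMask and report puncta per section area.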